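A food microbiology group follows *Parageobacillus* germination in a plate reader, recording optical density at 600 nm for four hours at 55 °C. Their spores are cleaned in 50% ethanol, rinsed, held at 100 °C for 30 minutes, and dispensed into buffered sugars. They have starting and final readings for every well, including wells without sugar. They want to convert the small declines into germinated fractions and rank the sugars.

Germinated spores scatter less light. If complete germination lowers optical density by a fraction c, then germination of a fraction p gives approximately OD(t) = OD(0)(1 − cp). Hence p = [1 − OD(t)/OD(0)]/c, with c calibrated by phase contrast.

Now write p = ag, where a is the fraction left responsive by pretreatment and g is the share of those that the sugar triggers. When a approaches zero, every sugar gives a nearly flat trace.

This group's preparation creates that condition. Ethanol or heat alone activates the spores, but heating after ethanol holds p to roughly 5% or less, despite rinsing. No rescaling can recover the ranking.

Repeat with one activation. Either apply 50% ethanol for one hour at 25 °C and wash four times in water, or heat water-washed spores at 100 °C for 30 minutes and chill them on ice.

Because few strains have been examined, first compare untreated, ethanol-only, heat-only and ethanol-then-heat portions from three preparations, with and without 100 mM glucose. Rank the sugars using a single treatment that responds.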